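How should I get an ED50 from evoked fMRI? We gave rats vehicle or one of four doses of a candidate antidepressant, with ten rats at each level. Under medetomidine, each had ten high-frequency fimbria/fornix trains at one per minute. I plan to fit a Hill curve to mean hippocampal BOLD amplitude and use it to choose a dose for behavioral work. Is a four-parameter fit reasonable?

Possibly, but sort the sessions first. Expect about half to show a first hippocampal response that stays high, probably from afterdischarges. Their late responses are also larger, so omitting early trains won't help. If that gap is D, chance differences in the mix shift comparisons between your doses by around 0.2 × D, which can distort an ED50.

Normalize to the initial baseline, preserving slow changes. Blind to dose, plot first-response recovery times and split them only if two clusters appear. Calculate 100 × (signal / baseline − 1) from the 12 seconds preceding each train, then average trains five to ten per rat. Estimate D from the vehicle group.

Now fit the curve within each class that has enough animals. With about five rats per dose, four parameters may be poorly constrained, so give intervals and refit without ambiguous sessions.

Also show class counts by dose and the pooled curve. If the drug changes afterdischarge probability, that matters in itself and can bias the separate curves. Evidence for this marker is limited, so verify it electrophysiologically if possible.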